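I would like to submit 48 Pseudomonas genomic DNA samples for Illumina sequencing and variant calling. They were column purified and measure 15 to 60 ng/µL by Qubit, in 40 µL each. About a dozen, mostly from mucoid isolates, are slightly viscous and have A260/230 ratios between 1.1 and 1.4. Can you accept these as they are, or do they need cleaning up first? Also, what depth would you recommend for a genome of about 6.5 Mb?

The clean samples should be fine as they are, but I'd clean up the dozen first. Their viscosity and low A260/230 suggest polysaccharide carryover, probably alginate, which can upset pipetting and library preparation.

- Try a 1x magnetic bead cleanup, elute in 30 µL of 10 mM Tris and repeat the Qubit. Aim for A260/230 above about 1.8 and at least 10 ng/µL, checking the submission limits before shipping.
- If any stay viscous, re-extract from young, saline-washed cells using CTAB.
- Aim for 50x to 60x with paired 150 bp reads, or about 1.1 to 1.3 million pairs per isolate. Around 20 to 25 Gb covers all 48 with some margin.

Choose 100x or more if you need minority variants, and keep PCR cycles low to limit GC bias.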